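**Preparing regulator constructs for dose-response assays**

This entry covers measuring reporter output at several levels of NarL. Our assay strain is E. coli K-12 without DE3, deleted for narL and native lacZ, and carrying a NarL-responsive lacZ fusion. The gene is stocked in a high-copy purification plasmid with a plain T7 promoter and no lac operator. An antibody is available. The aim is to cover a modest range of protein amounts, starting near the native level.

IPTG adjusts expression by releasing LacI from a lac operator. High-copy T7lac plasmids have that operator and can give adjustable, above-native amounts of a regulator even without T7 polymerase, so they deserve a low-dose titration before any recloning. This plasmid has no operator. Whatever it leaks is outside LacI control, so subclone as usual.

1. Move narL into a low-copy vector with a tightly regulated promoter that the host recognizes. This provides the control that the stock plasmid lacks and helps you reach native levels.
2. Sequence the insert and its junctions, because a cloning error could alter activity or translation.
3. Transform the assay strain and grow it across a series of inducer concentrations to locate the useful range.
4. Harvest at one density and immunoblot beside the narL-positive parent, normalizing to total protein. Inducer concentration alone does not tell you abundance.
5. Measure the reporter under the same growth conditions, with empty vector at each concentration, so that effects of the inducer are not credited to NarL.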